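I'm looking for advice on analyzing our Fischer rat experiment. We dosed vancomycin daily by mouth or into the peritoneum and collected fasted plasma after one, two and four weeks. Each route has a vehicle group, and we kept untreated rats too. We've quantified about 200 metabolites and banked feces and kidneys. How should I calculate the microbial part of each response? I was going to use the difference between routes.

That difference could hide much of what you're after. Repeated intraperitoneal vancomycin can mimic oral treatment by lowering secondary bile acids and hippuric acid, even though elimination is mainly renal. Check the injected group in this order.

1. Assay the banked feces from both routes for vancomycin and community composition. The evidence on gut delivery is indirect, so this matters.
2. Divide each metabolite by its same-day untreated median and take log10. Fit fixed treatment and day effects plus a random animal effect, comparing each route with its vehicle.
3. Cluster the responsive metabolites' contrast t-values using Ward's method.
4. Inspect taurine-conjugated primary bile acids. An increase supports gut exposure, but no increase leaves the question open.
5. Examine the kidneys for injury before calling hippuric acid changes microbial, and remember that its synthesis needs host glycine conjugation.

If the routes cluster together and several secondary bile acids are down at successive bleeds, don't subtract. Report each route against its vehicle, and describe the shared changes as potentially microbial.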